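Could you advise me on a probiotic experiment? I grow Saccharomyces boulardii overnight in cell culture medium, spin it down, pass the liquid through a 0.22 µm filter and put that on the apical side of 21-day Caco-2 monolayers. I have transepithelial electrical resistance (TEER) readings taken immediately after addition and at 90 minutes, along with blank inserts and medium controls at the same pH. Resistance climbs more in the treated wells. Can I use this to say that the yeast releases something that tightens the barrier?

Keep TEER as your readout, and compare the 90-minute change in treated wells with the change in your controls.

An early rise is misleading when live yeast are on the monolayer. Harmless and pathogenic species alike tend to raise resistance for about six hours, possibly because they settle and multiply on the surface, and this can conceal opening junctions. Those experiments need a tracer such as Lucifer Yellow. Your 0.22 µm filter removed the yeast, so the ordinary interpretation applies.

1. Confirm that every monolayer met your usual resistance threshold before treatment, and that both readings were taken at the same temperature.
2. Subtract the blank insert's resistance from each reading, then multiply by membrane area to obtain TEER in Ω·cm².
3. For each insert, calculate 100 × TEER at 90 minutes / TEER immediately after addition. Starting from the reading after addition helps separate the response from the immediate effect of exchanging the liquid.
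4. Subtract the mean control percentage from the mean treated percentage within each experiment. This comparison matters most, because a medium change alone can make resistance drift. Your pH matching also deals with any acidification by the yeast.
5. Repeat with independently grown yeast cultures and separate Caco-2 passages. Report the average difference with its confidence interval, counting each independent experiment as one replicate.

If the treated wells reliably gain more than the controls, report that the yeast-conditioned medium tightened the barrier to ions over 90 minutes. That supports a released factor, although identifying it will take further work. Keep the claim to the filtrate and the interval you tested. You do not need to repeat the experiment with dye to make it.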